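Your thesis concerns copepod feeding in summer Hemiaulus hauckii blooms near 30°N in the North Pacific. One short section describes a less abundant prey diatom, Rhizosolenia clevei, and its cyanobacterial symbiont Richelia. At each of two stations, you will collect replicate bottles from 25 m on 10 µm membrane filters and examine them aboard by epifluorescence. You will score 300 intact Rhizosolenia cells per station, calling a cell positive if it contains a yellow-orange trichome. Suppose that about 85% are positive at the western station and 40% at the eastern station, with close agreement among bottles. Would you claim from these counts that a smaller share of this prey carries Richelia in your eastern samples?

The claim rests on whether a negative cell really lacks a trichome, and whether detection could differ enough between stations to create a 45-point gap. Richelia contains phycoerythrin, whose yellow-orange fluorescence stands out from the red chlorophyll of the host, and its filament shape is distinctive. In Rhizosolenia it typically lies near the cell apex, where it is readily seen through the thin frustule. Pigment content can vary with light and nutrition, but a presence score tolerates considerable dimming. Over half of the eastern symbioses would have to become invisible to explain this result, and examination aboard leaves little opportunity for storage losses.

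Filtration can break long diatoms and release their symbionts, which would matter if fragments were counted as negatives. Scoring only intact cells largely closes that route. The 10 µm membrane may pass free trichomes, but these are not part of the quantity being estimated, and the large hosts should be retained whether or not they carry a symbiont.

The surrounding Hemiaulus bloom also contains Richelia, which would confound a bulk pigment or general nitrogen-fixation measurement. Here each trichome is assigned to an individual host of very different shape. An occasional loose filament lying over a cell could be miscounted, but hardly often enough to produce this contrast. The lower abundance of Rhizosolenia increases search time without weakening a completed count.

With 300 cells per station, the standard error of the difference is about 3.5 percentage points. Cells within a bottle are not perfectly independent, but close agreement among bottles argues against one unusual patch driving the result. Two stations at one depth could not establish a regional gradient or its cause, and the proposed statement asserts neither.

Yes, I would make the claim with high confidence. In these samples from 25 m, a smaller share of intact Rhizosolenia clevei cells carried Richelia at the eastern station, about 40%, than at the western station, about 85%. The counts support that sentence as it stands.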